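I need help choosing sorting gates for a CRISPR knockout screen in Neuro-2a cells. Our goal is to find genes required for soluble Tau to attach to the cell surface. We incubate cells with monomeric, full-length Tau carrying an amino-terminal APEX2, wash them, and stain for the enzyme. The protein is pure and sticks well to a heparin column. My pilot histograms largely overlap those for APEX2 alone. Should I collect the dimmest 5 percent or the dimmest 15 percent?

Ordinarily you would collect the dim tail and count enriched guides, but that fails when unedited cells are already at background. A knockout cannot remove binding that never occurred. APEX2 on Tau's amino terminus can prevent cell attachment, seemingly by obstructing a nearby membrane-binding region. Your heparin column reports on the repeats and would miss this defect.

Postpone the sort and move the enzyme to the carboxyl terminus. Run the new protein, the old protein and APEX2 alone through an equimolar dilution series spanning 200 nM. Allow 30 minutes at 4 °C without serum, rinse cold, and blot cell lysates alongside inputs. For every concentration, calculate net binding = fusion signal − APEX2 signal.

If only the new protein gives a rising curve, tag position is the likely culprit. If neither does, try untagged Tau before blaming the cells, since the orientation effect has not been established across cell lines. Simply adding more of the old probe is no dependable remedy.

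Set your gates once a validated probe clearly separates unedited cells from the enzyme control.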